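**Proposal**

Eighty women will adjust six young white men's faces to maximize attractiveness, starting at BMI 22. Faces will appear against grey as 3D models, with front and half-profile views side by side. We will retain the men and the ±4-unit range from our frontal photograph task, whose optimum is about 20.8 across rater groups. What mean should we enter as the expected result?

**Review**

The benchmark has been repeated across people, but always under one procedure, which you now intend to alter. Any influence of that procedure enters every repeat equally, so agreement overstates how portable the value is. Evolutionary dating offers a warning: resampling one sequence alignment gives a narrow age interval, yet reprocessing the sequences can shift the age by millions of years.

Your rater groups all inherited the photographs, as those resamples inherit the alignment. Entering 20.8 would set the prediction too low and make an ordinary result look like a failure.

The size and direction come from face research itself, where the evidence is limited and the cause unknown. Two-view 3D settings run 1.3 to 1.5 units above photographic ones, far more than changes of rater or prototype produce. Please enter about 22.2 and expect no preference for slimming. Add a photograph block for the same women, in randomized order, to estimate your own offset, and compare each format with 22 separately.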